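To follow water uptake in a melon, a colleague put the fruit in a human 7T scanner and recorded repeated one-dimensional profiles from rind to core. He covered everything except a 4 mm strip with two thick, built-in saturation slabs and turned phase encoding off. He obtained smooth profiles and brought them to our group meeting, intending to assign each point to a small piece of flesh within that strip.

Most people would likewise set the gap to the width they want. However, thick slabs have gradual edges, so his strip could be twice as wide or more. He should image it with phase encoding and unchanged timing, then close the gap stepwise from +4 mm, measuring width and centre signal. Some scanners reach about 8 mm straight away, while others need overlapping slabs. Overlap also darkens the strip, so he should continue only while enough signal remains. Reaching about 4 mm with useful signal takes custom thin, sharp inner bands plus thick outer ones.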